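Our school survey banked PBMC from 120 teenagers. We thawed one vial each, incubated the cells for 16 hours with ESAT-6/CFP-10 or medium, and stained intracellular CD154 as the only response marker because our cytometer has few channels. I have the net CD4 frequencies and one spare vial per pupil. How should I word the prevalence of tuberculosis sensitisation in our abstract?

**Best answer:** For now, write "CD154 upregulation of unconfirmed specificity" and give no prevalence, even as a lower bound. Overnight CD154 background can be high, and net values retain its noise plus any non-specific activation, so many unsensitised pupils may look positive.

Obtain interferon-gamma release assay (IGRA) results, or repeat with the spare vials, adding IFN-γ, TNF and IL-2. Inspect each marker's background, then count CD4 cells making any of those cytokines. Compare antigen and medium wells using positive and total counts, with MIMOSA or a one-sided Fisher's exact test plus Benjamini–Hochberg adjustment. A responder needs both a false discovery rate no higher than 0.01 and a frequency at least triple that in medium. Expect to miss some weak responses.

This concern rests on little evidence, laboratories disagree, and some CD154-only responses may be real. Test it by running IGRA-positive and IGRA-negative teenagers from the same community through your protocol to see whether CD154 distinguishes them.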